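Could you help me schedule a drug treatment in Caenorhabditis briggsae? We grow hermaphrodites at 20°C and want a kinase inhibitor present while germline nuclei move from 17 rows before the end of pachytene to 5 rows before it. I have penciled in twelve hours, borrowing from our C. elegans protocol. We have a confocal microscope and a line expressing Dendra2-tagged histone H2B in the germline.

Twelve hours may well be too short. C. elegans nuclei slow from about 1.2 rows per hour early on to 0.8 in mid-pachytene and 0.57 in late pachytene, making your path roughly 18 hours. Your species needs its own rates, measured with the inhibitor present.

Photoconvert three rows with 405 nm light, recover the worms, and image ten hours later. Divide the displacement of the band's center by the elapsed time. Do this separately for mid and late pachytene, with at least five gonads each and biological replicates. Then set hours = Σ(rows ÷ local rate), adding time for drug uptake.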